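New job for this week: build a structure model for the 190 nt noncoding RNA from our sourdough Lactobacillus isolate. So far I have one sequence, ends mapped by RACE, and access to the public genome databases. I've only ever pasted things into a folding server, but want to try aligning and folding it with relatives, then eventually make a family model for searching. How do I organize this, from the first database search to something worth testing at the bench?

Check Rfam first, since a family may already exist. Otherwise:

- Search Lactobacillaceae genomes with blastn, word size 7, because Lactobacillus was split in 2020. Conserved neighboring genes help confirm weak hits.
- Pick 10 to 30 nonredundant homologs at roughly 60 to 90% identity, extended to match your RACE ends.
- Align and fold them on the LocARNA web server, then check covariation with R-scape. With few substitutions, a negative result is inconclusive.
- Take the Stockholm alignment through Infernal's cmbuild, cmcalibrate and cmsearch. Inspect hits below an E-value of 0.001, add the convincing ones, and repeat two or three times.
- Test the fold by DMS or SHAPE probing, then disrupt the best-supported stem and restore it with compensatory mutations.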